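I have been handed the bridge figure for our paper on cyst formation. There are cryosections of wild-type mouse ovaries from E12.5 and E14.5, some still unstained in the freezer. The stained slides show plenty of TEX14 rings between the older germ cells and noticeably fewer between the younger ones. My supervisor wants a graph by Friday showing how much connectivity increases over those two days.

I can't call this an increase yet. TEX14 arrives gradually, so it could miss about half of my younger bridges but only a tenth of the older ones. I'll stain the spare sections for RacGAP, TEX14 and germ cells. With TEX14 hidden, I'll count RacGAP rings that join two germ cells in three dimensions, then divide by germ-cell number. Afterward, I'll score the fraction carrying any TEX14 as maturity, which also checks those thinly supported expectations. Demanding both labels would restore the bias. Only the RacGAP count goes on my abundance graph.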